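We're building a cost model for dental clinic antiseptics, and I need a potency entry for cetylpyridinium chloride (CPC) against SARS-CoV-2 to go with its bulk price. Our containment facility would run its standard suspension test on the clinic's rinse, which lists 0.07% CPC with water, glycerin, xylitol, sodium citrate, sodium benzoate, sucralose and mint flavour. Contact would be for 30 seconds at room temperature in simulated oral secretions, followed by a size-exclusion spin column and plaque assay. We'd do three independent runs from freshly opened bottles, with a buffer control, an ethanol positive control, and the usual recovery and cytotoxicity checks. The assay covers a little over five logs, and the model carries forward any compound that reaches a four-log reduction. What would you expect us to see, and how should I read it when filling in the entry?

I would expect the rinse to reduce infectivity substantially, probably by around four logs and possibly to the detection limit. CPC disrupts lipid envelopes, and 0.07% is about 2 mM. I am less sure that it will clear your cutoff, because mucin and protein bind CPC and 30 seconds is short.

The assay itself looks sound. Residual CPC could keep acting after the contact time or damage the cell monolayer, and the column could retain virus, but prompt separation and your recovery and cytotoxicity checks address those problems.

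The larger risk is attaching the performance of a whole formulation to the price of one ingredient. Glycerin, xylitol and sucralose are unlikely to inactivate much virus, and mild acidity should do little so quickly. The remaining ingredients are harder to dismiss. Mint flavour contains oily compounds that enter membranes and surfactant micelles, and it may bring an unlisted carrier. Benzoate, although present as a preservative, is an aromatic counterion that associates with cetylpyridinium and changes its aggregation, while citrate alters ionic strength. These could help or hinder CPC without being virucidal themselves. I cannot predict the net direction, but a one-log shift could reverse your decision, and neither the buffer nor the ethanol control would reveal it.

I would add one arm to the same three runs, using the bulk CPC you are pricing at 0.07% in water, with the same secretions and final dilution. Fill in the entry and apply the four-log rule from that arm, stating the concentration, contact time and organic load, and recording undetectable virus as "at least" the assay limit. If the rinse passes and CPC alone falls short, the pass belongs to the formulation and should carry the formulation's cost.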